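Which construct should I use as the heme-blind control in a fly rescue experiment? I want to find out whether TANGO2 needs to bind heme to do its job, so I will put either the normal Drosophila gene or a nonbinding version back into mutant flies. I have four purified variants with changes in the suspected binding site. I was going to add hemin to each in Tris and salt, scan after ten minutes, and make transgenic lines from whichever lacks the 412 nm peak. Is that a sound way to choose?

You could pick a variant that still binds, then wrongly conclude that rescue needs no heme binding. The bacterial relative, Shewanella oneidensis HtpA, takes over four hours to show that peak without reductant; 5 mM dithiothreitol hastens and enlarges it. Fly TANGO2 binds heme, but its sharing this behavior is unconfirmed.

Mix each variant and the wild type with hemin, 10 µM each, with and without 5 mM dithiothreitol. Scan hourly for six hours, subtracting equally aged hemin-only and protein-only controls. Choose a folded variant that stays flat in both conditions while the wild type binds.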